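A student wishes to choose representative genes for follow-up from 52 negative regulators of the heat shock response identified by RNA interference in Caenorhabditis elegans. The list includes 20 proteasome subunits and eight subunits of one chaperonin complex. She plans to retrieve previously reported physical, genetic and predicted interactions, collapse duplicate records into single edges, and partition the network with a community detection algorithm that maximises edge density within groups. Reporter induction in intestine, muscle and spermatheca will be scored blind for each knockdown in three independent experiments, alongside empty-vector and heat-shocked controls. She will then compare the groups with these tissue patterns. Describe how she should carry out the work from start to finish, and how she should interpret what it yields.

If she ended up choosing the wrong genes despite good controls, I would look first at the partition, which the worm controls cannot check. Community detection divides even random networks. Here, though, 28 of the 52 genes belong to two physical complexes, whose dense connections should far exceed chance. Those groups will be real, although a few sparsely connected genes may be placed arbitrarily. Circularity is also unlikely, because her new tissue scores play no part in building the network.

She should standardise gene identifiers, retrieve interactions among the 52, and collapse duplicates while retaining the evidence types. She can then partition the network, compare its modularity with degree-preserving randomisations, and note which assignments survive dropping predicted edges. With the groups fixed, she should score the three tissues as planned, using empty vector for baseline and heat shock to confirm that each tissue can respond. Finally, she should ask whether tissue profiles are more alike within groups than between them, using shuffled group labels for comparison.

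Her plan is sound. Expect a proteasome module, a chaperonin module and one or more looser groups, with subunits of each complex broadly sharing a tissue pattern. Agreement supports treating each as a functional unit, although 20 proteasome subunits amount to evidence about one machine. She should choose one or two reproducible, typical genes per module, plus any unconnected or consistently discordant genes of interest, checking knockdown strength before interpreting those exceptions.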